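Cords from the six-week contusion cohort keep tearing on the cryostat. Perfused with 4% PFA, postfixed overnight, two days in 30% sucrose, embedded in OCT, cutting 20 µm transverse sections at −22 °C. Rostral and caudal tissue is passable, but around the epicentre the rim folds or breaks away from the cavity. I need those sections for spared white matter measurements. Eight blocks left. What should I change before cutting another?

The likeliest problem is an unsupported cavity: OCT around the cord doesn't fill the cyst, so the thin rim collapses as you cut. Incomplete cryoprotection or a block that is too cold would make it worse.

Try the cutting changes first, on a block you have already started. Equilibrate it for 30 minutes at about −18 °C, fit a fresh blade, and cut slowly at 30 µm, collecting straight onto charged slides. If the cavity is open at the face, dab in OCT, let it freeze and trim back, repeating as needed. Chatter or cracking across the whole section suggests cold or blade trouble, whereas failure only beside the hole means it needs support.

If it still tears, adhesive tape transfer is the best rescue, as it holds the rim in place during cutting. Without tape, thaw one block in 30% sucrose, leave it until it sinks, infiltrate overnight in equal parts sucrose and OCT, and refreeze in isopentane on dry ice. Check that one before committing the rest, because refreezing can cause damage.

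Dry the slides well before staining, and keep thickness consistent across groups for the measured series. Log every lost section so your distances stay correct, and photograph the block face with a scale as you pass through the epicentre, as a backup record of the rim.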